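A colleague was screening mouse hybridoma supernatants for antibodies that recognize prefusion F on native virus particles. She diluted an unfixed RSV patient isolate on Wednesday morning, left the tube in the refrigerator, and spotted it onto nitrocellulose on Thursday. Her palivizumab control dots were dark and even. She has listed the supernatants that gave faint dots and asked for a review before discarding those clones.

Keep the clones until the screen has been repeated. Many RSV patient isolates are less stable at 4 °C than at 20 °C, and a day in the refrigerator may have removed much of the very target she wants. Palivizumab binds both forms of F, so its dots would stay dark even as prefusion-specific clones appeared negative.

She should dilute a fresh aliquot in PBS at 20 °C, then spot and probe it promptly, since waiting costs prefusion F at that temperature as well. Each membrane needs a prefusion-specific control such as AM22 beside palivizumab.

Isolates vary, and evidence for the conformational change is limited, so she should check hers. She can hold portions at both temperatures and sample at the start, 12 hours, 24 hours and her usual delay, with at least three dots per antibody. With background subtracted, she should calculate AM22/(AM22 + palivizumab) and divide by the starting value. The refrigerator is acceptable only if that result stays near one, with adequate total signal, throughout her usual delay.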